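Dear student,

A crystallographer in a hurry, finding that a trifluoromethyl group fits the X-ray map badly, will say that it is merely rotating. Usually that's right. Occasionally, though, weeks in watery ethanol have turned it into a carboxylic acid, and the crystal holds a different compound from the one on the label.

Vaccine researchers can be caught out too. An HIV envelope protein that keeps well in buffer can lose its antibody binding after a few warm days in an additive made of carbomer and lecithin, for reasons still unknown. What links the two is that the label describes the day of preparation, while the contents move on.

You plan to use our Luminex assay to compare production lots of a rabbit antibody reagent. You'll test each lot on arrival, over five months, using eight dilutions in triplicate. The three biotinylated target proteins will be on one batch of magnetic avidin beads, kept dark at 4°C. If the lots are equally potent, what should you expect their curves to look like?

Your yardstick is itself a perishable preparation. When such a thing alters slowly, identical samples give answers that diverge with the time between tests. Your target proteins take the place of the compound and the vaccine, and the refrigerator supplies the delay, though I don't claim a common chemistry.

So don't count on matching curves. Robust antigens last about two months at 4°C, while fragile ones, especially when biotinylated, drift within weeks, probably because the protein changes. Some signals strengthen and others weaken, and I can't tell you which yours would do. You might fail a perfectly good lot.

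Please freeze the beads the moment they are loaded and blocked. They tolerate one freeze-thaw in our ordinary storage buffer, so make single-run aliquots, with spares, and put them at −80°C. Hold one set in the refrigerator for a next-day comparison, in which the curves should coincide. Thaw a fresh set for each lot, run a newly thawed control beside it, and treat six months as a working limit that rests only on practical experience.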